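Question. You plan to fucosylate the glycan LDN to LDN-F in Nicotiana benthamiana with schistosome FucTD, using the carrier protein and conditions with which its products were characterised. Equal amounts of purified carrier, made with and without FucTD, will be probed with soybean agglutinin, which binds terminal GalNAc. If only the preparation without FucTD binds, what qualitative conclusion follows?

Model answer. Poor carrier expression cannot explain the difference, because equal amounts are tested.

A subtler issue is that product is inferred from a disappearance. This exaggerates conversion whenever some other product is equally invisible. Hybrid pufferfish FucT9a creates that problem in plants: it abolishes binding but yields limited LDN-F, alongside substantial fucosylated terminal GlcNAc, in which GalNAc is absent instead of masked.

The meaning of lost binding thus depends on the enzyme. Here it is FucTD, whose products have been measured directly on this carrier in this host. It puts LDN-F on most glycans, with none of that side product detectable. The ordinary reading stands: fucosylation has worked, and the preparation can be described as carrying mainly LDN-F.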